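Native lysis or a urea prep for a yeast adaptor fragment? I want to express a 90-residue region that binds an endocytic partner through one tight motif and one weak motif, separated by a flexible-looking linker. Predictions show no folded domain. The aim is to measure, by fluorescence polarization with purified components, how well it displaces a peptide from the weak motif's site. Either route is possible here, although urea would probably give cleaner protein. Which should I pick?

Pick native lysis. Your result depends on the weak motif occupying its site, and a lack of predicted folding does not guarantee that a denaturing preparation will preserve that ability.

The known example is His-TAT-NOS1AP[400–506] binding nNOS. From a denaturing protocol, it competes for the PDZ pocket about thirtyfold more weakly than native material, although binding in a no-wash pulldown drops only about threefold. It probably needs local structure to position its two motifs. Your adaptor may be unaffected, but check before relying on urea, because an ordinary binding test could miss a serious defect.

1. Copy a working native protocol with lysozyme-based lysis before adjusting anything. Add a polishing column if purity is poor, then measure the soluble concentration.

2. Titrate the partner into your labelled peptide to obtain the probe's dissociation constant for that batch of partner.

3. Choose fixed probe and partner concentrations that give a clear bound signal without saturating the probe. Add a dilution series of the fragment. Include probe alone, and use unlabelled peptide as a displacement control.

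4. Fit the competition constant, Kc, with an equilibrium model that uses the probe's constant and accounts for depletion. This is your measure of competition at the weak site. A Kc above the fragment's overall dissociation constant does not itself mean that the protein is damaged.

5. If yield forces you to use urea, still make a small native reference. Confirm the urea product's intact mass, and compare both batches in the same buffer at matched soluble concentrations.

6. If they differ and you want to know whether urea itself is responsible, denature half of a native batch and mock-treat the other half, then compare them as before. Two complete protocols can differ in more than denaturant.

Start with native material, and switch to urea only if its product matches the native competition curve.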